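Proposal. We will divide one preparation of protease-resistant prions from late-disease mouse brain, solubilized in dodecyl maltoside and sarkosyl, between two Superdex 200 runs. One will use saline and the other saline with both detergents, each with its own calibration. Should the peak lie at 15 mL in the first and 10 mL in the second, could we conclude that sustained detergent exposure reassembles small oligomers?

Review. A buffer-induced change in the calibration is covered by your separate standards. However, the variable meant to alter the particles also alters their affinity for the apparatus. When a surface stops holding something back, it arrives sooner without having grown.

In saline, prions can elute near BSA despite being large, apparently remaining on the matrix until sample micelles collect them. Continuous detergent would lessen that delay. You could therefore describe the reassembly of oligomers that were multimers all along, as most late-disease particles are, unlike some from early infection.

Other groups' findings conflict, so test this directly. Sediment the load and both peaks alongside monomer and size standards, in velocity gradients with and without detergent, matching sample density to the gradient top. Micelle-dominated light scattering is no substitute. Reassembly predicts that the 15 mL material will stay near the top without detergent. If it already sediments as large multimers, report that bound and attribute the shift to probable adsorption.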